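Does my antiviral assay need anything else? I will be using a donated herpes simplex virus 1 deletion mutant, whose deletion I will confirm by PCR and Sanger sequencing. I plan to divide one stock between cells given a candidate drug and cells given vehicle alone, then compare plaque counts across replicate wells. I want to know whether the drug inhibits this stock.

Your target check is enough. Whole-genome sequencing matters when you compare a mutant with its repaired control and attribute a difference to the edit, because those two stocks can also differ by about a dozen protein-altering mutations elsewhere. Your treated and untreated wells receive virus from the same tube. Any additional mutations are therefore present in both groups and cannot alone explain a drop in plaques. Since your question concerns the drug's effect on that particular stock, confirm the deletion and run the assay as planned.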